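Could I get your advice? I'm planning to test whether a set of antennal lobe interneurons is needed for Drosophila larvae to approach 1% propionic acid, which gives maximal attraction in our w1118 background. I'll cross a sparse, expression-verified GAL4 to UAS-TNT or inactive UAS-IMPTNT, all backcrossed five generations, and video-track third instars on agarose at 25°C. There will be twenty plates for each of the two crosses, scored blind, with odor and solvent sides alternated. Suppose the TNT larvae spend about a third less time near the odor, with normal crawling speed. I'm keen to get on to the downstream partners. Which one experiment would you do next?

The choice depends on what else could take a third off the response. Propionic acid can dissolve into agarose and act as a tastant as well as an odor, but both crosses meet the same plates, so that alone wouldn't create a difference. A motor problem also seems unlikely with normal crawling speed, and altered turning could be the very way these neurons affect approach.

Tetanus toxin is present throughout development, so it might alter the circuit as well as block release during the assay. That affects when the neurons are needed, but either answer would leave their partners worth pursuing. I wouldn't spend your one experiment on acute silencing yet.

What concerns me is what UAS-TNT does without your driver. UAS insertions can express weakly on their own, depending on where they sit, and because the toxin is an enzyme, a little can cleave enough synaptobrevin to matter. IMPTNT is a separate insertion, and any leak from it is harmless, so it cannot control for this. Backcrossing keeps each insertion and its neighboring DNA, while verifying the GAL4 pattern tells you nothing about expression that is independent of GAL4. Slight impairment of sensory neurons could give exactly your partial loss with normal speed, and twenty blind plates would faithfully reproduce it.

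I would cross UAS-TNT and UAS-IMPTNT each to your w1118 stock and test those driverless larvae alongside the original two crosses, on the same days with the same assay and replication. The question is whether the gap between active and inactive toxin is clearly larger when GAL4 is present. If the gap is similar without it, you have no evidence yet for these interneurons. I think a real contribution is somewhat more likely than not, but leak is too credible a risk to build a circuit project on top of. If the deficit depends on the driver, move on to the downstream partners.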